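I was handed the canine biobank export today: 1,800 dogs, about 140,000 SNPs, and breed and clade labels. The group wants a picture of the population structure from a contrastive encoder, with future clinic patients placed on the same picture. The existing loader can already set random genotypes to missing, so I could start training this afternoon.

That loader isn't enough. With breeds this distinct, I'd expect masking alone to make roughly fourfold more clade errors on unseen dogs, and turning it up wouldn't help. I need changes the network cannot spot, so flipping comes first.

I'll give every view a fresh rate from Uniform(0, 0.99) and use it to send 0 or 2 to 1, and 1 to a randomly chosen homozygote. The old masking can run afterward with its own draw, followed by four-state one-hot encoding.

A small network will output points on a unit sphere. For anchor a, positive p and each other dog n, I'll subtract (a+p+2n)/4 and divide all three by the largest resulting length. My loss is log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summed over those other dogs.

The size of the advantage isn't firmly established, so I'll reserve some dogs and try all nine pairings of maxima 0, 0.5 and 0.99 with several seeds. Three nearest neighbors will vote on clade, and a one-point difference settles nothing.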